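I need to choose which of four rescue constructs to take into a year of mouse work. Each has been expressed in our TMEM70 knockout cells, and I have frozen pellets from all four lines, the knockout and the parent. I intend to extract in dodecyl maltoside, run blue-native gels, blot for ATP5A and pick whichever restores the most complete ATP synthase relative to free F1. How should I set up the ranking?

Base the ranking on high-resolution clear-native PAGE. The Coomassie G-250 in blue-native gels can itself split F1 from Fo, possibly unequally between lines, so a good rescue could look poor. Trying another detergent with the dye present cannot exclude this.

Omit Coomassie everywhere, and put 0.05% sodium deoxycholate and 0.02% dodecyl maltoside in the cathode buffer to supply charge. Extract all pellets at the same detergent-to-protein ratio, and check that the parent shows little free F1. Rank by holoenzyme signal divided by total ATP5A signal per lane. This is semi-quantitative, so treat close scores as ties.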